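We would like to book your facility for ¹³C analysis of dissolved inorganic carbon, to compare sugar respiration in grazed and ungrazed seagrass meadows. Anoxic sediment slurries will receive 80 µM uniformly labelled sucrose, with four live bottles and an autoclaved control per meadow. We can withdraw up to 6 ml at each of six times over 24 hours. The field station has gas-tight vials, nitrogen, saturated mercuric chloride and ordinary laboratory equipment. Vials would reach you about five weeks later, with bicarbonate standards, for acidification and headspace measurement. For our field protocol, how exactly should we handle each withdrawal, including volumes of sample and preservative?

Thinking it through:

Each withdrawal has to stop metabolising for five weeks, or leftover labelled sucrose will keep becoming labelled carbon dioxide and flatten the time course. The customary dose of saturated mercuric chloride, about 0.02 to 0.05% by volume, gives roughly 50 to 140 µM mercury. That suits oxygenated seawater with few particles. Anoxic seagrass slurry, however, can contain millimolar sulfide, plus iron sulfides and organic matter, all of which capture mercury. I think the customary dose could well leave cells alive, and to different degrees in the two meadows. Neither autoclaved controls nor bicarbonate standards would reveal that.

Filtering removes most cells and the solid mercury sinks, along with carbonate grains that would dissolve on acidification. Dissolved sulfide passes through, so I still want excess mercury. Saturated solution is about 0.25 M, so 100 µl in 2 ml gives about 12 mM. Complete oxidation of 80 µM sucrose by sulfate reduction adds only about 0.5 mM sulfide, leaving ample margin for all but an extremely sulfidic background.

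Precipitating mercuric sulfide releases acid and drives some carbon dioxide into the headspace, but that is harmless if the final acidification happens in the same sealed vial. Leakage from gas-tight vials should be small over five weeks.

I would therefore rely on immediate filtration and a generous mercury dose. Beforehand, put 100 µl of saturated mercuric chloride into each vial, assuming a 12 ml size, then cap and flush with nitrogen. At each time, mix the bottle and withdraw 6 ml with a nitrogen-flushed syringe, replacing the volume with nitrogen. Immediately pass it through a 0.2 µm syringe filter with a prefilter, discard the first 0.5 ml, and inject exactly 2.0 ml through the septum without venting. Shake, record the time and store cool and dark, unfrozen. Treat controls and standards identically, and ship everything labelled as containing mercury, for acidification in those same vials.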